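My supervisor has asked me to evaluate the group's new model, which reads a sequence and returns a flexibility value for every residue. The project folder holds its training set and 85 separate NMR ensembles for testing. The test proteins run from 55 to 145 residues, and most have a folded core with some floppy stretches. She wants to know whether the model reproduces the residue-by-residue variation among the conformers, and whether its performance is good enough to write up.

The deciding step is to make the model compete against a bare secondary structure rule. Loops tend to vary most even inside ordered cores, so anything that finds them will correlate with RMSD, including after a correction for disorder. I will run PSIPRED and code helix 1, strand 2 and coil 3. I must use predicted states, because our model never sees coordinates. If I compare all six orderings, I will do so on the training set.

For the target profiles, I will superpose conformers in sliding ten-residue windows to remove rigid-body motion, then average each residue's RMSD across its windows.

Each method gets one Spearman coefficient per protein. The rule produces many ties, so I will average tied ranks and take their Pearson correlation. I will also score a disorder predictor and DynaMine, using 1−S² for the latter. Even established tools may fail to beat the rule.

My verdict comes from d = ρ(model) − ρ(rule), calculated protein by protein. I will report the median correlations, median d and a Wilcoxon signed-rank test, since a higher median alone settles nothing. Any partial correlations must control for secondary structure too.

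I also need a realistic upper reference, so I will run CABSflex from one conformer of each protein and score it the same way. About 0.7 is excellent even with a structure available, and 0.6 is very good. I will give the fraction of proteins reaching each. Those guides rest on limited evidence from short proteins, so longer or mostly disordered chains would need their own reference runs.

Then I will look for disulfides or bound cofactors in strongly negative cases and plot the methods' per-protein scores against each other. If they succeed on different proteins, a cross-validated combination may help.

A pass means that we rank local ensemble variability better than the rule does. Sparse restraints also widen ensembles, so amplitudes and timescales would require data such as relaxation measurements.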